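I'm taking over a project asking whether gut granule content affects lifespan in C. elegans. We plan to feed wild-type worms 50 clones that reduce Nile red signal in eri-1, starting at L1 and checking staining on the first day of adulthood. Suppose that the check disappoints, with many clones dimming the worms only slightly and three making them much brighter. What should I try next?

These candidates were picked where the intervention is unusually potent, and are being judged where it isn't. Simple loss of potency pulls effects toward zero, but can't carry them far beyond it. That could happen if mild and severe interference have opposite outcomes, or if different compartments pull against each other. Since eri-1 both deepens RNAi and extends it to neurons, either is possible here, though unproven. Discarding the bright three could lose real biology, while keeping their old labels would make me read their lifespans backwards.

Enhancement can change a hit's direction as well as its size, so I'd handle those three separately from the faint ones. I'd repeat them in both strains together at matched stages, looking for stunting or gut damage. Then I'd feed eri-1 each clone diluted with empty-vector bacteria. Brightening at weaker doses would point to depth. If none appears, I'd set gut-only knockdown against neuronal knockdown.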